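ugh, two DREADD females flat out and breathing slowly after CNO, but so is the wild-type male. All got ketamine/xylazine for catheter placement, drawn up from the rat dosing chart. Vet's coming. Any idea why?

Most likely it's a ketamine/xylazine overdose. The wild-type male has no DREADD and is down too, and volumes or concentrations meant for a rat can give a mouse several times its dose.

Right now, give no more anesthetic or CNO. Put them on a covered pad at about 37 °C, chest down with necks gently extended and mouths clear, and give oxygen if you have it. Have someone stay with them, counting breaths and checking color. Ring the vet immediately for gasping, pauses, or blue or gray mucous membranes, and give nothing by mouth.

Ask the vet by phone now about atipamezole, usually 1 mg/kg SC or IP, which reverses xylazine. For a 25 g mouse, that's 0.25 mL of a 0.1 mg/mL solution (a 1:50 dilution of 5 mg/mL stock). It won't reverse ketamine and it removes xylazine's pain relief, so let them make the call. Ask about warmed saline too, typically 0.5 mL SC. Lubricate the eyes and keep watching after they wake, because sedation can return.

Have the chart, vials, weights, injection times and actual volumes ready, and flag any other mice dosed from that chart. Multiply concentration in mg/mL by volume in mL, then divide by weight in kg. Typical mouse doses are 80 to 100 mg/kg ketamine and 5 to 10 mg/kg xylazine. Rat doses per kilogram are similar, so look for a rat-sized volume or an undiluted mix.

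If the doses were right, chilling is the next suspect, since it greatly prolongs anesthesia, so take a temperature. CNO could also be adding sedation, so check that dose and mention it, especially if the females lag behind the male after warming and reversal.

For next time, make a mouse-only chart and a labeled dilution, or ask about isoflurane for catheter placement. Let them recover fully before CNO, and leave today's runs out of the analysis.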